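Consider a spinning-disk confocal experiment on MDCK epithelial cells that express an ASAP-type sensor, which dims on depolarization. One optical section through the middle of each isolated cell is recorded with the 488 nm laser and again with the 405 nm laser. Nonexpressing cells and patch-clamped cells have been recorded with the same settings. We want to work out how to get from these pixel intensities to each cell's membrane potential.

Select the plasma membrane in the 488 nm image, and read both channels from those pixels alone. This rule follows from adding up the sources of light.

A filled cell region contains surface sensor M, internal sensor I and background B:

F488 = M488(V) + I488 + B488

F405 = M405(V) + I405 + B405

Only M reports membrane voltage. Internal sensor can be dark at 488 nm yet bright at 405 nm, probably because acidic compartments favor the neutral chromophore. Optical sectioning retains any such compartments in the focal plane. Nonexpressing cells supply B but say nothing about I. With I488 near zero, even perfect background subtraction leaves

Rcell = M488/(M405 + I405) = Rmembrane/(1 + c), where c = I405/M405.

The ratio falls, so the cell appears depolarized, on the order of 10 mV for c = 0.1 with a sensor like rEstus. Because c differs among cells, no shared calibration cancels it. We must choose pixels where c approaches zero.

To do so, exclude the initial second of photoswitching and trace a band no wider than the 488 nm rim. View it at 405 nm, deleting parts that adjoin internal spots or show weak membrane localization. Estimate backgrounds carefully, especially for the dim denominator, and form

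R = (mean F488 − B488)/(mean F405 − B405).

Treat clamped cells identically, including optics and buffered external pH, and fit

R = Rmax − ΔR/[1 + exp(−(V − Vhalf)/k)].

Rearranging gives

V = Vhalf − k·ln[ΔR/(Rmax − R) − 1],

which becomes unstable near either plateau.

Direct support is qualitative and comes from widefield rEstus imaging in HEK293T cells, so test the predictions here. If c is small, individual calibrations should agree, and 1 µM gramicidin should bring readings close to zero. Very positive cells call for another look at 405 nm. If R drops as the band grows inward, use a narrower band.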